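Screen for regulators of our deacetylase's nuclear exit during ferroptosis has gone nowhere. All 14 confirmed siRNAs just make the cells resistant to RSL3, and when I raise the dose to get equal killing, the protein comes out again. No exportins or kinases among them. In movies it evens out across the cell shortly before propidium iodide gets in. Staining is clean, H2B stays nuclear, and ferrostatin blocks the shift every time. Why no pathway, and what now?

There probably is no export pathway. Evening out just before propidium iodide entry suggests that dying cells' nuclei become leaky, so your screen found ferroptosis sensitivity genes. Ferrostatin blocks the death itself, and chromatin-bound H2B stays put regardless.

Film the deacetylase alongside NLS-tagged triple GFP every minute or two, aligning cells to propidium iodide entry. If both escape together, stop screening. If yours consistently leaves first, look for a lost nuclear anchor or failed import, using FRAP in that window.

To learn whether the exit matters, rescue a knockout with wild type or an active H2B-tethered version and compare RSL3 dose responses. An extra NLS won't hold it in a leaky nucleus. Your 14 hits may still be worth pursuing as ferroptosis regulators.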